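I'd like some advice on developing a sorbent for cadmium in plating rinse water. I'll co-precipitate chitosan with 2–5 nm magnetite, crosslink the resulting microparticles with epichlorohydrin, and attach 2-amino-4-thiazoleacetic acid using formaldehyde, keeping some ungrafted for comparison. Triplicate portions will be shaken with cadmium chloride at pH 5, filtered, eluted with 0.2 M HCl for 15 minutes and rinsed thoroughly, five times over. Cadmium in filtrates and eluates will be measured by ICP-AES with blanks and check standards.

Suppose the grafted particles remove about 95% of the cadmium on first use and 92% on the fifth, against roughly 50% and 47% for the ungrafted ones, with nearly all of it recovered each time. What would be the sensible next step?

The comparison shows that grafting helps substantially. Under the same conditions, it cuts the cadmium left in solution from about half to about a twentieth. Recovering nearly all of the bound metal in the eluates also shows that uptake is reversible and that the sites are being cleared for reuse.

The acid deserves a moment's thought, since 0.2 M HCl can attack very fine magnetite and would dissolve uncrosslinked chitosan. However, your polymer is crosslinked, and total contact is only about 75 minutes. For damage to overturn the result, it would have to remove a good part of the binding function, and your cycling experiment tests that directly. If the graft were being stripped, performance would slide towards that of the ungrafted particles, yet the advantage is 45 percentage points in both the first and fifth cycles. The ungrafted material, which has no spare removal capacity to conceal losses, also drops only three points. Some iron may dissolve, but binding depends mainly on the polymer and ligand, and you collect the particles by filtration, so that would not undermine these figures.

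What you have not yet challenged is performance in the intended water. Plating rinses can contain zinc, nickel, copper and calcium, which compete for sites, along with complexing agents that keep cadmium dissolved. These will determine the dose you need and whether you can meet the discharge limit.

The sensible next step is to take the grafted particles into real rinse water, keeping the ungrafted ones for comparison. Analyse the water first, and if it comes from a cyanide bath, have the cyanide destroyed before any acidification. Then vary dose and contact time at pH 5, measure residual cadmium and the other metals, including iron, by ICP-AES, and repeat the same five regeneration cycles at the best dose.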